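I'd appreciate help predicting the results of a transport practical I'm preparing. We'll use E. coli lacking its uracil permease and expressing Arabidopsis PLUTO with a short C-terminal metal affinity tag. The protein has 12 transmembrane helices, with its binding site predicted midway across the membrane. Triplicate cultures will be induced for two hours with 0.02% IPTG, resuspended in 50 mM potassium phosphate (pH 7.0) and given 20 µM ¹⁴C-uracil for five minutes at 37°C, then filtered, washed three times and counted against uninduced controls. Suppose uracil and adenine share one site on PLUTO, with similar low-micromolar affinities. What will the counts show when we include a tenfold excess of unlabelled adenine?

Two substrates sharing one site compete according to their concentrations relative to their affinities. With a common constant K, labelled uracil enters at a rate proportional to 20/(K + 20) alone and 20/(K + 220) with 200 µM adenine. An illustrative K of 5 µM gives 0.80 and 0.089, leaving about 11% of the uptake. Varying K from 1 to 10 µM only moves this between roughly 10% and 13%.

The tag could impair folding, insertion or cycling. However, a short terminal extension lies well away from a site midway across the membrane, and the same protein is present with and without adenine. Fewer working transporters would lower both signals proportionally. The tag would have to nearly abolish activity to obscure the competition, which is unlikely.

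The host also has its own adenine permeases and salvage enzymes, so it could consume the competitor. Yet even losing half the adenine would leave about 80% inhibition, and removing 100 nmol per mL in five minutes is unlikely for a moderately dense suspension in plain phosphate buffer. Adenine salvage also uses the phosphoribosyl pyrophosphate that helps trap uracil inside cells. This could deepen the fall somewhat, so the practical illustrates a shared site without independently proving one, but the prediction is little changed.

The counts from induced cells should fall most of the way towards the uninduced level. After subtraction of uninduced controls given the same adenine treatment, roughly 10–15% of the PLUTO-dependent signal should remain. For example, 5,000 cpm over a background of 500 would drop to about 1,000 cpm in total counts, taking 5,000 as the gross starting value. The remaining fraction may be somewhat higher if uninhibited uptake has begun to level off by five minutes.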